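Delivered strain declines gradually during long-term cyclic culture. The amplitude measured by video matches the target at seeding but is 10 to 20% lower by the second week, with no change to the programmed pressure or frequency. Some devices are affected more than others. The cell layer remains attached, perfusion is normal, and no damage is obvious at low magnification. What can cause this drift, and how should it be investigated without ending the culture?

The likeliest cause is that less pressure is reaching the device, particularly as the loss varies between devices. In order, I would consider the following:

1. The pneumatic line has become restricted or leaky. Condensate, damp filters and loosening connectors all reduce amplitude while the pump reads normally. Dry or replace the lines and filters, reseat the fittings, check the actuation chambers for liquid, and add a water trap.
2. The maturing culture is resisting more. Added stiffness matters mainly on thin, soft membranes, but thick epithelium can also damp the motion, so short cycles fall below target while held strain is unchanged. This varies between setups, so test for it as below. It is a real change in load, which you can offset with pressure.
3. The device has aged. Prolonged soaking and cycling can shift the resting shape, and undercured PDMS can continue to stiffen. Standardise curing and precondition future devices wet.
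4. The measurement has drifted. As tissue thickens, tracking may follow the cell surface rather than the membrane. Refocus on pores or walls and use the same location each time.

The quickest test is to film an affected device during normal cycling and then during a 30-second hold at the same peak pressure, followed by abrupt, full release. If held strain reaches its original value, the response has slowed, which points to a restriction or tissue damping. If it remains low, suspect a leak or greater stiffness. A resting width that differs from day zero suggests permanent set or incomplete venting.

Next, tee in a pressure sensor beside the device, or swap its line with that of a good one. A fault that follows the line is pneumatic. If the inlet waveform is correct and the chambers are dry and sealed, the cause lies in the device or tissue. Separate those at the planned endpoint by measuring amplitude and recoil time before and after removing the cells, with unchanged tubing. Faster recoil and restored amplitude implicate the tissue.

Meanwhile, once leaks are excluded, raise pressure in steps of about 5% within the device's rating to restore the target. Watch peak strain too, since a slowed device may not fully relax between cycles. Recheck every two or three days, and report measured strain for each device.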